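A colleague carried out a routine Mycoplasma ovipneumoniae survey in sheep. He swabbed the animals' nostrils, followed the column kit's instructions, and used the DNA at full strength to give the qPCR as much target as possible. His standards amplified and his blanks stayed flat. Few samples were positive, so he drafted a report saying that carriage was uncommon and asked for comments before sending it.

Review: The conclusion is premature. Inhibition can persist through a column and silence nasal samples entirely, so full strength may be the less sensitive option. Please repeat every sample, negatives included, beside a tenfold dilution, and accept specific products from either. Positives could rise severalfold, though published support is modest, so tabulate the samples found by each template alone. Even the revised figure describes only detectable shedding and may omit most carriers. A claim about carriage needs nasopharyngeal swabs, which recover more target with less host material and less inhibition.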